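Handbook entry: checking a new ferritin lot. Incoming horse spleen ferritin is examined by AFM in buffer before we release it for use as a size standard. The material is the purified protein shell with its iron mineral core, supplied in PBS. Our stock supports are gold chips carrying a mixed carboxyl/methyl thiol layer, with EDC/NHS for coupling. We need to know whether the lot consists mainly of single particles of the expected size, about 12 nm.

The usual approach is to couple the sample to these chips and read off its height, and its flaw is that attachment can alter a soft specimen. Exosomes and other membrane-bound particles may flatten, rupture or be captured selectively, appearing roughly half their real size even after volume correction. For them, we start with poly-L-lysine/glutaraldehyde mica. Ferritin, however, is a rigid protein particle with no membrane to spread or burst, so use the gold chips as usual.

1. Scan a bare chip in buffer. This establishes the background roughness, so that gold grains are not counted as protein.
2. Activate the chip with freshly prepared EDC/NHS and rinse it. Fresh reagent matters because both EDC and the activated esters hydrolyze in water.
3. Promptly apply ferritin diluted in PBS for about 30 minutes. Avoid Tris and glycine, whose amines compete with the protein for coupling sites.
4. Rinse thoroughly and leave the chip covered with PBS. Rinsing removes loose particles that would streak the image, and staying wet prevents drying artifacts.
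5. Image that day in tapping mode with a soft cantilever, near 0.1 N/m. Use the lowest stable force, since even protein can be compressed or dislodged.
6. Measure about 100 isolated particles against the neighboring background, and take height as the size. Ferritin is nearly spherical, while its apparent width is strongly enlarged by a tip of comparable dimensions. The simple width correction for tall particles is unsuitable with such a tip.
7. Count clusters separately. Features of ordinary height that are much wider than their neighbors suggest aggregation.
8. Release the lot if single particles dominate and their heights cluster near the expected value. A second surface is unnecessary, because the heights of rigid proteins depend little on this choice.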